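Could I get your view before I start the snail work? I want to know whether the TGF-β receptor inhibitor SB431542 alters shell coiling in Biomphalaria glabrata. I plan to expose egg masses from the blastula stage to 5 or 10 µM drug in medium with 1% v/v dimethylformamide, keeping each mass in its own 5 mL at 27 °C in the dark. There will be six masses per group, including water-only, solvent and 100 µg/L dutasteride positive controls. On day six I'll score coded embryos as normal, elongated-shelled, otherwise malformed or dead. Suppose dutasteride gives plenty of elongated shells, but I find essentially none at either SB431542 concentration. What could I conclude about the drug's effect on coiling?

Let's follow the drug from the well to the score. It has to stay dissolved, cross the egg mass jelly and capsule, and inhibit a snail receptor. Some could be left behind along the way, and dutasteride's success doesn't establish delivery or potency for a different molecule. Still, small, moderately lipophilic compounds can plausibly get in, so this limits a negative result without being its likeliest explanation.

The solvent travels the same route much more easily. At 1% v/v, dimethylformamide is about 9.4 g/L, or 130 mM, a hundred times the usual 0.01% ceiling for aquatic tests. We are applying it for six days, starting at the blastula stage. That is in the range where we should expect substantial developmental arrest, malformation or death.

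Now we follow the embryo. To count as elongated, it must survive and grow enough shell to show its shape. An embryo that arrests earlier goes into the dead or otherwise malformed column, whatever the drug would have done to coiling. The solvent control would reveal that damage but couldn't recover the missing phenotype. Dutasteride reassures us only if it was also in 1% dimethylformamide, which the plan doesn't make clear and which 100 µg/L hardly requires. If it was, and solvent controls coil normally, this concern largely falls away.

As planned, we most likely couldn't conclude anything about coiling, because I'd expect few elongated shells alongside many dead or stunted embryos in both the drug and solvent groups. We should first check solvent tolerance, then use a concentrated stock, such as 100 mM in DMSO to give 10 µM at 0.01%, checking for precipitation and matching solvent across treatments. If those embryos grow healthy, coiled shells, we can say that 5–10 µM external SB431542 doesn't cause elongation, though excluding a role for TGF-β would require evidence of pathway inhibition.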